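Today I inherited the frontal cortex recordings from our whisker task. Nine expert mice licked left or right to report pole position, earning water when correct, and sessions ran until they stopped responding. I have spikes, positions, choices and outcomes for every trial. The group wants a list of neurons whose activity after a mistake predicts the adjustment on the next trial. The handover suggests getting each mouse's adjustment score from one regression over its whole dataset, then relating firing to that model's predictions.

I should split the behaviour by inferred engagement before scoring any neuron. A mouse that ignores the pole and licks one spout for a while makes many errors, each usually followed by the same choice. Experts make few errors otherwise, so the overall score could say "repeat" even if the attentive mouse switches. I might then label arousal neurons as adjustment neurons. Cutting session ends would miss spells from which the mouse recovers, and session intercepts would miss abrupt changes.

First I need the pooled baseline. With right as +1 and left as −1, win_k is the choice k trials ago if rewarded and zero otherwise, and err_k is the equivalent for errors. Using seven within-session lags, I will fit each mouse with logit P(right) = session bias + position terms + Σ(a_k·win_k + b_k·err_k). Negative b_k means switching. Positive weights that hardly decay, or repetition that builds over consecutive errors, would point to contamination.

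The main analysis is a GLM-HMM, a hidden Markov model whose states each have a logistic choice rule. I will give it position and bias inputs, restart it several times, and compare one to four states by likelihood on held-out sessions. Leftward and rightward spells may need their own states. If one state does equally well and neither warning appears, I can pool.

Otherwise, engaged states are those with steep psychometric curves and few easy errors. I will assign trials at a posterior above 0.8, try other cutoffs, and refit engaged and disengaged trials separately with their original lags. Both go beside the pooled weights, with intervals across mice and error counts, since engaged errors may be scarce.

Then I will repeat both checks on engaged trials. Removing repetitive runs could itself create switching, so I need a null distribution from simulated state-switching mice without history effects, processed identically. The reversal evidence rests on one task, and I must not tune states to obtain it. Only then will I relate firing to the engaged model's predictions.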